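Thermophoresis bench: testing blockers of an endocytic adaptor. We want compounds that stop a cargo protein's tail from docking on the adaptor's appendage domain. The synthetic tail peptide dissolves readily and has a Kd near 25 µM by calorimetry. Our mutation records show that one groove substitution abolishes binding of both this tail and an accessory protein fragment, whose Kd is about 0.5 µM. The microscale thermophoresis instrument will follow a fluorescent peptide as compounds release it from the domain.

1. List the groove's partners before ordering anything fluorescent. The shared mutation suggests that the accessory fragment can report on the cargo's site.
2. Label that tighter fragment, keeping its proven boundaries, and order the cargo tail unlabeled. A labeled tail would remain about 96% free at 1 µM protein. Adding protein would make blockers look weaker, and the dye could make the tail insoluble.
3. Spin the tracer and check that fluorescence stays in solution, since dye tolerance is hard to predict. Titrate the isolated domain to measure Kd.
4. Set total protein to Kd × f/(1 − f) + f × L, where L is total tracer and f, the fraction bound, is about 0.5. This leaves room to see displacement.
5. Titrate unlabeled tail to about twenty times its expected inhibition constant. Require a sigmoidal return toward the free-tracer signal, which validates the substitute and supplies your positive control.
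6. Fit the full competitive equilibrium, because IC50 overstates the inhibition constant.
7. Confirm hits by cargo pull-down. They may block both partners, and cargo-selective compounds may be missed.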